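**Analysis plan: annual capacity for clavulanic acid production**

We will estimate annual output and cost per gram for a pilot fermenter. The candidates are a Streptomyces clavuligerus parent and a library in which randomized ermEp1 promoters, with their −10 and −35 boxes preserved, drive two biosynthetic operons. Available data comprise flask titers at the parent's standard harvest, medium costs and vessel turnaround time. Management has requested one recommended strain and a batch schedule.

Capacity depends on both titer and batch length, and neither can be taken from the parent's schedule. Promoter replacement can delay production and prolong it by days. Existing titers could therefore exclude the best strain, while existing batch lengths could overstate the number of runs per year.

1. We will rescreen about a hundred clones late, at about 90 h or beyond the parent's peak if that is later. Many may produce nothing, and few are likely to beat the parent.

2. We will grow the parent and shortlisted clones in triplicate, measuring product, related metabolites and dry biomass every 12 h for at least 96 h, with additional points between 12 and 30 h. Sampling will continue until each titer plateaus or falls. Onset will be reported as the interval between the last negative and first positive samples. These curves are the essential input to the forecast.

3. We will assay reporter fusions of each native and synthetic promoter in the same host and medium at those times. Specific activity will be (sample activity − promoterless activity) / dry biomass. RNA measurements will confirm expression within the cluster.

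4. We will select on product and include single replacements as controls. Pairs of unequal strength will remain eligible, since strengthening both operons can reduce total yield.

5. For every strain and harvest time, we will calculate annual output as titer × working volume × recovery fraction × annual operating hours / (culture hours + turnaround hours). Cost per gram will be batch cost divided by recovered grams. A late producer must repay its extra vessel time.

A delay of roughly half a day is only a provisional allowance. Its support is limited to a different production system, and late transcription is an unproven explanation. We will confirm the chosen strain's curve in the fermenter before fixing the schedule.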